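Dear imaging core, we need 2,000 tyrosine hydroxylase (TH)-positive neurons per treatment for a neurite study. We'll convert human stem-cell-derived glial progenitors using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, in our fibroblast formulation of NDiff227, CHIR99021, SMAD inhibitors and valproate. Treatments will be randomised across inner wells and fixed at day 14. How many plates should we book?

Edge evaporation is the usual concern, but your inner-well layout covers it.

The booking depends on a recipe shared between dissimilar cells, and what helps one candidate can handicap another. Glutathione, for instance, speeds some fungal enzymes on a test substrate yet silences their relatives, probably by competing with it. Your medium handicaps the glia, so you would spend many extra plates collecting scarce TH neurons.

Please change it before booking. Maintain 2 µg/mL doxycycline from the day after transduction, and from day 3 use B27/Neurobasal with growth factors, without CHIR99021, SMAD inhibitors or valproate. Leave CHIR99021 to your fibroblasts, which benefit from it and favour an N2 base. Expect around twelve times the TH efficiency, but as that figure is lightly replicated, run one pilot plate and divide 2,000 by its TH count per well to get wells per treatment.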